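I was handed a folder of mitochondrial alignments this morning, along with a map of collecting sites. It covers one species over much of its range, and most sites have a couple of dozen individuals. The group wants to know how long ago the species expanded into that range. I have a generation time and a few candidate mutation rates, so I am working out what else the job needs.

I could fit the spatial expansion model and keep every τ that passes. But what would passing tell me? The model has room for a peak at zero differences and just one more. If there were two expansions, it could settle on the stronger signal, and I would miss the other event entirely.

So I need pictures first. I'll overlay fitted and observed mismatch curves for variable sites with at least ten sequences, marking anything τ leaves unexplained. Chance can erase a local peak, so I'll also pool sites, stopping at major barriers. Structure can create pooled peaks, so I need to see them within sites too.

With one consistent peak and a good fit, I can keep τ and its bootstrap interval. With two, an average is meaningless. I'll run 1,000 spatial coalescent replicates each for one and two expansions, comparing means, 95% envelopes and individual runs with my curves. Nonsignificant neutrality tests won't deter me, as double expansions often give those.

Each supported age is then mode × generation time/(2 × per-base rate per generation × sequence length). The evidence behind this approach is thin, so I'll map haplotypes for contact zones and request nuclear data.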